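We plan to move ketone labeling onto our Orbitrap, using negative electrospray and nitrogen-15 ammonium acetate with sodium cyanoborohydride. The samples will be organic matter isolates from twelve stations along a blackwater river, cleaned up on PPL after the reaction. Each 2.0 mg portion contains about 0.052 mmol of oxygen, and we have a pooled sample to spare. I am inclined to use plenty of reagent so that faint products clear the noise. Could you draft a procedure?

Spend the pooled sample on choosing the dose first. With Suwannee River material, raising both reagents well above the standard amounts lowers the nitrogen-containing signal after extraction, and a fivefold excess can roughly halve it. It is not known whether less product forms or less is recovered and detected. Your river and instrument may behave differently, but extra reagent could bury the very peaks you want.

1. Center the test on 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen. For your portions, that is 40.6 mg of the labeled acetate and 6.54 mg of sodium cyanoborohydride.

2. Prepare duplicates at 0/0, 2/0.4, 10/2 and 50/10. Prepare another 10/2 pair to top up to 50/10 just before workup, so that it carries the excess through cleanup with almost no time to react.

3. Add the acetate in 1 mL of anhydrous methanol under argon, and the reductant 30 minutes later. Leave out molecular sieves, and allow 48 hours at room temperature.

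4. Evaporate the methanol. In a fume hood, since acid can release hydrogen cyanide, redissolve in 250 mL of pH 2 water, note the actual pH and extract on 1 g PPL cartridges.

5. Look for gains of 2.0287 Da per ketone, checking that your resolution separates the products from neighboring peaks. Require product-to-precursor ratios to exceed those in the reagent-free controls by a factor tuned on your control replicates. Report ketones as lower bounds.

6. Compare nitrogen-containing signal and extracted nitrogen per carbon across the doses.

Should the high dose and the topped-up pair both fall, try pH correction or desalting and test again, as neither is a proven fix. Should only the high dose fall, keep near 10/2 and get further conversion from a longer reaction. Should the high dose equal or beat 10/2, run all twelve stations at the lowest dose that reaches the maximum.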